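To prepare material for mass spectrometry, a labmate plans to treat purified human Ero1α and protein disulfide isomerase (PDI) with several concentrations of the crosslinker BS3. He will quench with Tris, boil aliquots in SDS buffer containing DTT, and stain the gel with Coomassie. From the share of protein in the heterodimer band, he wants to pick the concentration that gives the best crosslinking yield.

Gel estimates of joined Ero1α and PDI need care when the join is their own disulfide. After thiol blocking, most of that complex runs as separate proteins on a nonreducing gel, largely because of PDI's resolving cysteine, Cys400. The linked band then sets only a lower limit on bonding in the folded complex.

Here the join is made by BS3, which reacts with amines to form stable amide bonds. A resolving cysteine cannot break those, and neither can DTT. The DTT also removes the natural disulfide, so the heterodimer that remains is the crosslinked product he wants to measure. Cysteine mutants and thiol blocking would not improve that measurement.

He should include the customary lane without crosslinker, keep the staining within its linear range, and divide the heterodimer signal by the total protein signal in each lane. That gives the crosslinking yield in the ordinary way.

The plan can go ahead as written, and he should choose the lowest BS3 concentration that gives a strong heterodimer band with little larger aggregate.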